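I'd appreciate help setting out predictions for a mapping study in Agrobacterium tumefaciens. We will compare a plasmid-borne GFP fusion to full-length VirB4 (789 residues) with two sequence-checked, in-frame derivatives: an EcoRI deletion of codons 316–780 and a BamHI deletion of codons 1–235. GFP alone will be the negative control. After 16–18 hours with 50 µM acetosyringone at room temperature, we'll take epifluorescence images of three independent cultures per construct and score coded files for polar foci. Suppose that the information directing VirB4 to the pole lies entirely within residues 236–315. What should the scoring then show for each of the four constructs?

Both deletions retain the proposed targeting region. The EcoRI derivative keeps residues 1–315 and the last nine, while the BamHI derivative keeps 236–789. If residues 236–315 carry all the polar information, both should localise like the full-length protein.

A truncated fusion could be less stable, and a faint signal might then be scored as failed targeting. To change this prediction, though, it would have to be degraded so extensively that its foci became undetectable, and nothing about these in-frame constructs gives a particular reason to expect that. You are scoring where the fluorescence sits, and concentrating a protein at a pole helps keep it visible at reduced abundance. A moderate loss would give dimmer foci, or somewhat fewer positive cells, with the same pattern.

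The prediction therefore stands across all three cultures. Full-length VirB4, the EcoRI deletion (Δ316–780) and the BamHI deletion (Δ1–235) should each show polar foci well above background, although not necessarily at identical frequencies. GFP alone should give diffuse cytoplasmic fluorescence with essentially no polar foci.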